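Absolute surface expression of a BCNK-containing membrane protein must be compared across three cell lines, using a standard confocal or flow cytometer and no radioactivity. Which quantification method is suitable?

Use bead-calibrated flow cytometry, which gives molecules per cell across thousands of cells, but don't equate tetrazine dyes with proteins. On live cells, BCNK labeling can slow to a crawl with most sites unlabeled, so even an apparent plateau can undercount severalfold. This may not hold in every system, so measure the labeled fraction in each line.

If you have a good antibody against an extracellular epitope, count with a saturating 1:1 PE conjugate and Quantibrite beads, although bivalent binding can undercount by up to twofold. Make sure it doesn't also detect endogenous or truncated protein. A saturating 1:1 fluorescent ligand also works, after titration on the mutant.

For click labeling, wash out free BCNK, chase for 30 to 60 minutes, and detach the cells without trypsin, which can cleave the protein. Label on ice to block endocytosis, starting with about 1.5 µM cell-impermeant dye for 5 minutes. More dye or time may add little, and more dye can harm cells. Alexa Fluor 647 is a good choice because autofluorescence is low and matching MESF beads (molecules of equivalent soluble fluorochrome) are available. Wash well, gate on live single cells, and run the beads in the same session at identical settings.

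For each line, subtract the signal from cells given BCNK and the synthetase/tRNA pair but no target construct. This accounts for dye sticking and incorporation at endogenous amber codons, both of which vary between lines. With one site per protein, copy number is roughly the corrected MESF value divided by the labeled fraction. Report the positive fraction and its median from at least three independent experiments, ideally gating on a transfection marker.

Without an antibody or ligand, get that fraction by confocal imaging of a cytoplasmic C-terminal eGFP fusion, stained identically. Convert both channels to molecules within one membrane mask using brightness standards, pre-reacting the dye standard with excess BCNK because tetrazine quenches it. Divide the eGFP count by 0.8 for dark molecules, then take dye over eGFP. Confocal is slower and harder to calibrate, but also gives local density and suits cells that can't be detached intact.

Finally, estimate cell surface area, because a larger line can carry more copies at the same density. Differences will also reflect suppression efficiency, so compare the wild-type protein by antibody if your real interest is trafficking.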